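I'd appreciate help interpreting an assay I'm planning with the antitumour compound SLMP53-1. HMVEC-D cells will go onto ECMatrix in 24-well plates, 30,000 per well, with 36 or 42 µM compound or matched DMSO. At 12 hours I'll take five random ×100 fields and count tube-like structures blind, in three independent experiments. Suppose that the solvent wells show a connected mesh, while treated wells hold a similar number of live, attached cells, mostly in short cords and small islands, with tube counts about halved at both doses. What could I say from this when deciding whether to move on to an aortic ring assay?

On ECMatrix, endothelial cells attach, migrate, elongate and join into a mesh within hours, with little need for division. Killing them would also lower tube counts, but halving the network that way should leave fewer live cells or many rounded, detached ones. Your treated wells retain similar numbers of live, attached cells, so the cords and islands point to impaired assembly.

You could say that SLMP53-1 roughly halves endothelial tube formation at 36 and 42 µM without evident cell loss at 12 hours, consistent with antiangiogenic activity. Similar effects at such close doses are unsurprising. That justifies moving on to aortic rings to test sprouting from intact tissue.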